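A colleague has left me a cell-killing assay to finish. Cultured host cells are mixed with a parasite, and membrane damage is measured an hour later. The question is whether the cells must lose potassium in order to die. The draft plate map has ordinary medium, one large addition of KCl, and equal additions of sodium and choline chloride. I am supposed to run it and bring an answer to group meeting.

A quick reading could dismiss potassium protection as nonspecific because every salt rescued the cells. Sodium and choline chloride can each stop most amoebic killing at 50 mM, concealing differences in potency. Whether that happens with our parasite needs checking. I'll dilute every salt twofold from 50 to about 1.5 mM added cation, include potassium sulfate, and estimate the dose giving half-maximal protection. Selectivity requires both potassium salts to act at similar doses, reliably below those of either control. Even then, I'll need host channel knockdown to place the effect in the host.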